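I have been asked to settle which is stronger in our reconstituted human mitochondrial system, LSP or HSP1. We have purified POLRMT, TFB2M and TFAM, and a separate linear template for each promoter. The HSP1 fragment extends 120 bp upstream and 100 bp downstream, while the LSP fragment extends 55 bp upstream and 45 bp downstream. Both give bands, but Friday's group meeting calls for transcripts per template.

I should prime both promoters with the +1 to +3 RNA trimer, labeled on its 5′ phosphate. Three identical bases look slippery, but this primer extends cleanly. It is the dinucleotide that slides or forms a dead end, and shifting the trimer to +2 to +4 for an anchor gives poor priming. That ranking is qualitative and rests on LSP, although the recommended trimer works at HSP1 too.

On LSP, I want no ladder with the repeated nucleotide alone and one efficient addition with the +4 nucleotide alone. On both templates, I need full-length RNA with all four unlabeled NTPs.

Both fragments are long enough. I will mix 100 nM template with 1 µM each of POLRMT and TFB2M, then titrate primer to saturation and keep it in excess. Surplus TFAM inhibits, so I will bracket 300 nM for LSP and 1 µM for HSP1.

From samples in the linear phase, with free primer retained, primed transcripts per template equal (run-off counts ÷ lane counts) × (total primer concentration ÷ template concentration).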